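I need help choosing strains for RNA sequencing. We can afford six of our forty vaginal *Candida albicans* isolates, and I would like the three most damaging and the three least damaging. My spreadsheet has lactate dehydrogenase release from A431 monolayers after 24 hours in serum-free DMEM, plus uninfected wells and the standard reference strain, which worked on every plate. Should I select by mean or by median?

Repeat the screen before selecting, because either statistic may be ranking noise. Most vaginal isolates barely form hyphae in serum-free DMEM and may cause no reproducible damage, while the unusually filamentous reference still works.

Infect in serum-free, phenol red-free RPMI-1640 for 24 hours, using one yeast per 100 epithelial cells. Score each plate as 100 × (isolate − uninfected)/(reference − uninfected), expecting roughly 10–30%. Evidence for the medium effect is limited, so first confirm hyphae and above-background release with a few isolates. Then sequence those that rank consistently high or low across independent experiments.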